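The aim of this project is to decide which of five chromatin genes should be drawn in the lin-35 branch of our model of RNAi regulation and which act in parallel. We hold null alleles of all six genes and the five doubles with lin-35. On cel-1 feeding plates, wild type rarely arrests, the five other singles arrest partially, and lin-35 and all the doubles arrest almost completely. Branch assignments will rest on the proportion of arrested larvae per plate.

Assignments will await counts at an informative dose. Because lin-35 may sit just above an arrest threshold, serial halving could leave every genotype unaffected and falsely suggest one shared pathway. This steepness is sparsely documented, so we will first test lin-35 on 100%, 85%, 75%, 67% and 50% RNAi culture in density-matched vector culture. The strongest mixture yielding roughly 5–20% arrest will be used. A double exceeding both singles within a plate batch will support parallel action, pending confirmation with another weak clone. Batches uniformly near zero or 100% will be repeated at an adjusted dose.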